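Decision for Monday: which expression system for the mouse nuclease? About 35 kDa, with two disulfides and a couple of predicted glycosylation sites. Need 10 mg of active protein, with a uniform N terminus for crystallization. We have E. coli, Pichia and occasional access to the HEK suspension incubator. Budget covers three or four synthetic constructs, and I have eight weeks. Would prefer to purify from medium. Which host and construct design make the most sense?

Go with secretion from Pichia, with one HEK construct as insurance. Pichia forms disulfides, scales cheaply, and makes glycans you can trim with Endo H. E. coli risks toxicity and refolding work.

Order three codon-optimized Pichia constructs under AOX1, all without the native signal peptide. First, fuse the alpha-factor leader's Kex2 site directly to the mature sequence, with a cleavable C-terminal His tag. Omit the Glu-Ala repeats, which leave ragged ends. Second, make the same with both glycosylation sites mutated from Asn to Gln, accepting that yield or activity may fall. Third, put a His tag and TEV site between the leader and the wild-type mature protein. That is your surest uniform N terminus, usually with one extra Gly or Ser. For HEK, use the native signal peptide and a C-terminal His tag.

Kex2 cleavage can be incomplete, so also use PCR to replace the first construct's whole leader with the Ost1 signal peptide. This needs only signal peptidase and tends to give a cleaner N terminus, though yield may be lower. Results vary between labs and proteins, so compare yield and processing before scaling up.

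Allow two weeks for synthesis, two for transformation and activity screening of about a dozen clones each, two for production, and two spare. Induce at 20 to 25 °C in BMMY at pH 6 for 48 to 72 hours. Buffer exchange before nickel, trim the glycans, cleave the tag, and finish with size exclusion. Confirm the N terminus by intact mass.

Book the HEK incubator now for week five, and switch if Pichia gives under about 3 mg/L. Add 5 µM kifunensine at transfection to keep those glycans Endo H sensitive.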